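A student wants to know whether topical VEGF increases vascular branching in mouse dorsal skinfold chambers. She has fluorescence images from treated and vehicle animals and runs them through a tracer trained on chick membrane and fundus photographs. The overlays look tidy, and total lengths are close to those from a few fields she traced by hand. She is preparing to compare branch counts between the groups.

**1. Does the length agreement justify using the counts?**

No. The tracer can turn one thick vessel into a network and count a fork several times. These errors add little length, so good-looking output can carry up to roughly ten times the manual count. That figure rests on thin evidence, so she must measure her own discrepancy.

**2. Where should she look first, and for what?**

She should start with the widest vessels in both groups, adding a fine-vessel region for comparison. After deciding whether capillaries count, she marks junctions with the overlay hidden. She then reveals it and zooms in, expecting one centerline per vessel and one marker per fork. She records false junctions inside the lumen, duplicates, artifacts and misses separately.

**3. When can she compare the groups?**

She divides automated by manual counts in identical regions. A ratio that is stable across groups may permit a relative comparison. However, VEGF can widen vessels, which could pass for branching. If false junctions are frequent or unequal between groups, she should count manually, retrain, or use validated length.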